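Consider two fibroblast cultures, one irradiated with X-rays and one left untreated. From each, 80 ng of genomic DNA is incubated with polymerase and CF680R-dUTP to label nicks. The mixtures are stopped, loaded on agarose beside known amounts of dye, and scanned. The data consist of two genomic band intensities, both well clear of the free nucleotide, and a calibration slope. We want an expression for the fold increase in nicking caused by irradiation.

The telling detail is that nothing was purified between labeling and loading. Stocks of this nucleotide contain fluorescent impurities that comigrate with genomic DNA, giving each band two sources of light.

Let k be the calibration slope, m the micrograms of DNA, d the incorporated dye per microgram, and B the impurity fluorescence. Then

I = kmd + B.

Calibrating directly gives I/(km) = d + B/(km), an overestimate however accurately k is known. If the untreated band's true signal is S and irradiation multiplies it by F, equal loads give

observed ratio = (FS + B)/(S + B).

This approaches one as B grows. For example, B = S turns F = 5 into 3.

We therefore remove B physically, passing each stopped reaction through a P30 gel-filtration spin column before electrophoresis. Identically purified controls, containing full dye but lacking either DNA or polymerase, should be almost dark. Writing I₀ for the no-polymerase intensity and measuring m after purification, we obtain

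d = (I − I₀)/(km).

Report d(irradiated)/d(untreated). Because one nick can acquire several labels, absolute counts require standards of known nick density.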